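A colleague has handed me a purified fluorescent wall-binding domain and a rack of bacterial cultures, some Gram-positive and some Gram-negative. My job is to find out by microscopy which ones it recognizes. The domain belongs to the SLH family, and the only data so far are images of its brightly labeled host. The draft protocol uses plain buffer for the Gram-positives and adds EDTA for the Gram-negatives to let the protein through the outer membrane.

What would a dark Gram-negative tell me under this plan? I'd probably say that it lacks the usual wall polysaccharide and move on. Yet EDTA lets proteins in by pulling lipopolysaccharide out of the membrane. If my domain binds something in that layer, I would erase the signal and then accept the result because I expected it.

So each culture gets two slides, one untreated and one with 10 mM EDTA, and my predictions earn no exemptions. The Gram-positives get both as well, since their S-layers can be disrupted too.

I'll define the native binding range from the untreated slides. Losing fluorescence with EDTA won't disqualify a species, and gaining it will suggest sites that were hidden or occupied. I need two dark slides before recording no detectable binding, and that verdict covers only the strain tested.

To trust an odd positive, I want intact cells in phase contrast and no signal from either the tag alone or a mutant that has lost host binding. Nobody knows how common these false negatives are, but a second slide is a cheap way to check mine.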